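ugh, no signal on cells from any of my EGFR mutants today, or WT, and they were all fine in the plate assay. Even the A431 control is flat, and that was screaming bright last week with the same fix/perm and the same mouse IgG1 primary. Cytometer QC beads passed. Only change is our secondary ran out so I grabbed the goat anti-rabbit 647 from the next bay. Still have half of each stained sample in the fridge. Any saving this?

Yes, very likely. Anti-rabbit secondary won't detect your mouse primary, which explains the flat A431 too. The primary should still be bound to your fixed cells.

1. Get an anti-mouse IgG (H+L) or anti-mouse IgG1 secondary, and try a little of the A431 first.
2. Wash twice, keeping saponin in the buffers if that's your perm.
3. Stain at your usual dilution, or about 2 µg/mL, for 30 minutes in the dark. Wash twice and run.
4. If A431 is bright, do the rest, with a secondary-only control if you have unstained cells. If it's dim, repeat the primary and then the secondary.

There's no need to strip anything, and 647 is still fine to use since the wrong secondary left no signal.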